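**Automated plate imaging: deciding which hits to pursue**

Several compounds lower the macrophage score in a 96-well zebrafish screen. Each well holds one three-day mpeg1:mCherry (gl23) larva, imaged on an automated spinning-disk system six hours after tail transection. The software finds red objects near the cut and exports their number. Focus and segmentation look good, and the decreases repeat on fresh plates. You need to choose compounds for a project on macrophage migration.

**Possible cause.** Some of the correctly segmented objects are neutrophils, which can also express mCherry in gl23. They may supply about a quarter of the red count, so a compound acting only on neutrophils can give a reproducible hit. Better optics or nuclear segmentation will not remove them.

**Remedy.** Retest hits and vehicle in offspring of a gl23 cross to mpx:GFP (i114), selecting larvae with both reporters. Collect both channels through the full tail, and use single-reporter siblings to set thresholds and check bleed-through. Have the software classify cells slice by slice as red-only (R), green-only (G) or evenly filled with both colors (D). Split overlapping neighbors, and leave red cells containing only green specks in R. Export R as macrophages and G + D as neutrophils, then rank compounds on R.

**Verification.** A compound that lowers G and D while leaving R unchanged points to neutrophils. Export D/(R + G + D) for each treatment, because the overlap has not been widely characterized. Confirm leading hits with a csf1r reporter, excluding its labeled pigment cells.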